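A gelatin-based ink that casts at 10 kPa may print at well under 1 kPa inside a bath of supporting particles. The particles probably lodge in the gel and then melt away. Anyone estimating from castings, with a small allowance for pores, predicts much too firm a print.

Similarly, a warming chamber adjusted to give one mouse strain a fever can dangerously overheat another, possibly because the second is more active. In both cases, a number obtained on one class is treated as universal, and the newcomer is assumed to resemble it too closely.

Exercise.

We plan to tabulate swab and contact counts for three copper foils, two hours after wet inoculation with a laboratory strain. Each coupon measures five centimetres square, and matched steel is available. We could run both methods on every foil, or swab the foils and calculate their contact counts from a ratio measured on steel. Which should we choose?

Solution. The second option calibrates on one class and predicts for another, which builds their similarity into the answer. Steel corresponds to the casting or the first strain, and each foil to the newcomer. Calculated contact counts would be far too low, exaggerating how few cells remain recoverable.

Run both. Contact sampling exceeds swabbing only about 1.3-fold on steel, but typically 100–1,000-fold on copper. The likely explanation is that injured cells recover on gel and die in swabbing and elution. Use separate, equal areas, with matching timing, medium and incubation. For each material, calculate G as mean log10 contact count minus mean log10 swab count. Subtract steel's G from each foil's to estimate its copper-specific effect. Where swabs are blank, report the gap as a lower bound.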